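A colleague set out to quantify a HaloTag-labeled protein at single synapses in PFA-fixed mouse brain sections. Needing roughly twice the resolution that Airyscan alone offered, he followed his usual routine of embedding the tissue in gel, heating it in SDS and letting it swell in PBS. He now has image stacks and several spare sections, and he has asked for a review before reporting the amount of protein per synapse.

Reported as they stand, these amounts could be too low. The gel holds the dye only through its protein, and denaturation can release poorly anchored protein with the dye still attached. The size of that loss is unknown, so no standard correction exists.

The risk is also avoidable. In the gel below, intact sections expand about twofold in pure water, so they need neither softening nor PBS to restrain them. He should process the spare sections as follows.

1. Incubate for 1 hour in 0.033 mg/ml acryloyl-X in PBS.
2. Shake for 30 minutes on ice in PBS containing 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO.
3. Set the gels in chambers at 37°C for 1 hour.
4. Trim them and **place them directly in pure water, without SDS or protease.**
5. Give three 1-hour washes in pure water at room temperature.
6. Mount in glass-bottom wells, pressing a coverslip onto four dabs of silicone grease. If gels drift, precoat the wells with 0.2 mg/ml poly-L-lysine containing 1:500 Photo-Flo.
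7. Acquire Airyscan stacks with a 40×/1.2 water objective and voxels near 57 × 57 × 230 nm.
8. Register sequential channels, segment synapses and subtract local background. Before combining or comparing dyes, convert intensities to concentrations with identically imaged standards.

Water has not worked equally well in every lab. Thick, unsoftened slices with heavier anchoring and more acrylate and crosslinker tend to crack or deform, for reasons not yet isolated. He should therefore follow the whole recipe and begin with one section, measuring landmarks before and after, inspecting for damage and comparing summed, background-subtracted fluorescence in matched regions. Individual voxels will dim simply from the roughly eightfold dilution. Any claim about synapse shape would need a separate test of nanoscale isotropy.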